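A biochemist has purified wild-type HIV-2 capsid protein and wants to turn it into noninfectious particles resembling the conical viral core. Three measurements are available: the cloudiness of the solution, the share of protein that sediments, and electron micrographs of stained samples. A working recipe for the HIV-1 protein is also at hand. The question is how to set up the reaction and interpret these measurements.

Cloudiness and pellets arise only when small subunits join into large objects, so the first requirement is a solution in which they join. The HIV-1 recipe suggests NaCl with inositol hexakisphosphate (IP6). For HIV-2, however, the identity of the anion is decisive. NaCl appears inhibitory and fails even at 3 M with IP6, while 1 M glutamate brings turbidity within minutes. It follows that the salt must be replaced. Either potassium or sodium glutamate serves, but acetate is unreliable.

Micrographs additionally reflect how the lattice curves, which depends on pH. Acid speeds assembly, but the conditions that give HIV-1 cones give mostly small HIV-2 spheres. Since pH 8 favors tubes, pH 7.0 is the starting point for a mixture of cones and tubes.

These two choices lead to the procedure.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, each at pH 7.0, with 1 µL of water.
2. Because subunits can join at once, add 52 µL of 10 mg/mL protein last, giving 200 µM.
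3. Hold at 37 °C for an hour, or several if sluggish, following absorbance at 350 nm against a protein-free blank.
4. Because aggregates also scatter and sediment, place 3.5 µL of unspun reaction on a grid for 90 seconds, then wash and stain with 2% uranyl acetate. Deposition is uneven, so classify at least 50 particles from several positions.
5. Spin the rest at 16,000 × g for ten minutes at room temperature, wash with complete assembly buffer, and compare total, supernatant and pellet on a gel.

For more cones, raise protein toward 500 µM. Since IP6 promotes closure, omitting it leaves open tubes and sheets.

The anion preference itself cannot be derived, as its mechanism is unknown. Evidence is narrow and laboratories disagree, so test chloride beside glutamate with your own protein.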